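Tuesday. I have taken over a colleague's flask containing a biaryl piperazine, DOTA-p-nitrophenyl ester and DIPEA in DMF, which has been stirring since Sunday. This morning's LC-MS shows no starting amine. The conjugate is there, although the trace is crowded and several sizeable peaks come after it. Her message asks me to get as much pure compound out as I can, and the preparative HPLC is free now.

The column should wait. Those late peaks could be conjugate bearing one to three extra p-nitrophenyl groups on the DOTA, and injecting now would discard recoverable product. I'll check for masses 121.02, 242.04 and 363.06 above the conjugate. If any are present, and a test aliquot survives warming, I'll stir the mixture at 70 °C for about 3 hours, before any evaporation or acidification, to cleave those groups. Once LC-MS confirms that the extra peaks have collapsed into the product peak, I'll purify. Without those masses, there is no reason to heat.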